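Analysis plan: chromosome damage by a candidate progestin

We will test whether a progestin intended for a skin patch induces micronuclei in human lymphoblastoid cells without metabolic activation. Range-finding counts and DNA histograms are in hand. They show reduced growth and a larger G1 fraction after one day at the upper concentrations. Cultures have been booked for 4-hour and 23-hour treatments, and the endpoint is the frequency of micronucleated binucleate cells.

We will add a 48-hour treatment, followed by washout and 23 hours in cytochalasin B. Slowed cells may need longer to divide with the compound present, so one day can miss damage despite adequate toxicity and drug-free recovery. Each schedule will have time-matched controls and a top concentration near 50% relative population doubling. We will report a negative only if all three schedules are valid and negative. This precaution rests on limited oestradiol evidence, so we will run the schedules together to check whether duration matters for our progestin.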